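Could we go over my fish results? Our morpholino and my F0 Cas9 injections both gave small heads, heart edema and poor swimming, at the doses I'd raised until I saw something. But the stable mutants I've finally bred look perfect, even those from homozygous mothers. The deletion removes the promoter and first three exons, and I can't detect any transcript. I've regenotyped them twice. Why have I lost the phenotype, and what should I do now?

Most likely the original phenotype was injection toxicity, and your mutant is giving you the right answer. Small heads, heart edema and poor swimming are classic nonspecific effects of both morpholinos and Cas9, and raising the dose until something appears selects for them.

The usual explanations for a silent mutant fit poorly. Homozygous mothers exclude maternal rescue, and a promoter deletion with no transcript makes both residual protein and compensation triggered by mutant RNA decay unlikely.

Here is what I'd do:

- Inject the morpholino at your original dose and two lower ones into maternal-zygotic mutants and related wild types, then score blind. If mutants with no target still get sick, the effect is off-target. If only wild types do, compensation deserves a look, starting with paralog expression.
- Do the same with your guides, provided the deletion removes their sites, alongside an equal dose of Cas9 with guides against a pigment gene such as tyr.
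- Check that your transcript assay covers exons downstream of the deletion, in case an alternative promoter is active.

If those point to toxicity, drop the injection phenotype and report the mutant as grossly normal. Any real function may be subtle or redundant, so look closely at tissues that express the gene, try a relevant challenge, or make a double mutant with its closest paralog.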